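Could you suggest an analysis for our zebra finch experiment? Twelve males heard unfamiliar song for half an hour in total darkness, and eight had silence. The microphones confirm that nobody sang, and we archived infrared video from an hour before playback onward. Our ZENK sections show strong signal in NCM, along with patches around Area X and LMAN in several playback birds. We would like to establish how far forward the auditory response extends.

Most people would start by testing all twelve listeners against all eight controls. That could exaggerate the map, because song often makes finches hop in the dark, and hopping induces ZENK around those anterior nuclei. Let the video determine inclusion.

1. Have a colleague who knows neither treatments nor sections count hops, steps and wing movements throughout each recording.

2. Have them derive a cutoff from resting controls, as no validated one exists. Retain awake, silent birds below it in both groups, and report exclusions.

3. Expect to lose roughly half your listeners, although that estimate is uncertain. Calculate your own retained fraction p, and test about k/p more birds if you are k short.

4. Compare still listeners with still controls, measuring song nuclei and their surroundings separately. This is your auditory map.

5. Examine movers separately. Patches confined to them are movement-associated. If the groups overlap in movement, also fit log(expression) = a + b × log(1 + movements) + c × playback.

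6. Rewatch any supposedly still bird with induction in cerebellar lobule VI or anterior striatum.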